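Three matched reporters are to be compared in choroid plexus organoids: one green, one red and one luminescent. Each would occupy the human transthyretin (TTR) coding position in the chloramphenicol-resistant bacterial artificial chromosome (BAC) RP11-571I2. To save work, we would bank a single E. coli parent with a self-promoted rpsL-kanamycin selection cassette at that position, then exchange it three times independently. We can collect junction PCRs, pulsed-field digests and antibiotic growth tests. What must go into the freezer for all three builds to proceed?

Start with what each observation means. A kanamycin-resistant colony indicates that the marker is present. Two correct junction products show that some BAC copies have it in the right place. Neither establishes that the clone will propagate intact, which all three exchanges require.

That requirement decides the design. At TTR in RP11-571I2, the seemingly natural cassette design, running with the gene, fails to supply a stable parent. The design running against the gene supplies one. Since exchange removes the whole cassette, reversing it costs the finished reporters nothing.

Thus, join the 50 sense-strand bases before the start codon to the reverse complement of the cassette's final 24 bases for the forward primer. For the reverse primer, join the reverse complement of the 50 bases after the stop codon to the cassette's initial 24 bases, counting from its promoter end.

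Recombine and screen both junctions. Retransform into streptomycin-resistant DH10 on kanamycin and chloramphenicol to shed unmodified copies. Freeze a regrown clone that digests correctly and is streptomycin-sensitive, and derive all three reporters from it, each following TTR.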